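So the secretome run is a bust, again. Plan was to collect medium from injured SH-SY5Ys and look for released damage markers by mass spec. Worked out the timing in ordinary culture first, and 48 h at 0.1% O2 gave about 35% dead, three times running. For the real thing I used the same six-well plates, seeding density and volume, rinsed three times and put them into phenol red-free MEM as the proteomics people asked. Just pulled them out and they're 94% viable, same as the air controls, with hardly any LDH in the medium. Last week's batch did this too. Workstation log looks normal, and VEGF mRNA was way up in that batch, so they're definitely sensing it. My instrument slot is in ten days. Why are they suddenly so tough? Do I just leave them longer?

Assuming your MEM is serum-free, losing the serum is the likeliest cause, and I wouldn't rely on simply waiting longer. Starved neuroblastoma cells can manage on glycolysis, probably because they spend less ATP making protein. Serum removal increases death in some other lines, so confirm this in yours. The VEGF result shows that they sense hypoxia, which they can do without being injured.

Compare the formulations too. Phenol red-free MEM often comes without glutamine, which would slow growth further, so restore it to 2 mM if it is missing. Three rinses can also strip off SH-SY5Ys, leaving fewer cells to consume the glucose. Count a well before and after, and use gentler, warm rinses if you are losing them.

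Today, measure glucose in the medium you just collected, alongside any saved from the pilots. More left in the failed run would fit lower demand.

Then run one pilot with the exact proteomics washes, comparing your MEM with and without 10% serum. Since serum swamps mass spec, also try about 36 hours of hypoxia in complete medium, then rinse inside the workstation and collect for 12 hours in deoxygenated serum-free MEM. Check that injury continues after the switch.

Alongside, try glucose-free, phenol red-free, serum-free medium (DMEM is easy to get) with glutamine. Add glucose at 0, 0.5, 1, 2 and 5.5 mM, and read LDH and viability at 24 and 48 hours with matched air controls and medium blanks. Include your current MEM at about 1 mL per well, which also concentrates the secretome, and at the usual volume for 72 hours. Pick the serum-free collection giving about 35% death while its air control stays healthy. If only zero glucose works, use that and describe it as oxygen-glucose deprivation.

Expand cells now so you can collect by day seven, and ask the facility how long sample preparation takes. Spin out floaters at about 300 g, clear debris at 2,000 g and freeze at minus 80, saving the pilot supernatants the same way as a backup.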